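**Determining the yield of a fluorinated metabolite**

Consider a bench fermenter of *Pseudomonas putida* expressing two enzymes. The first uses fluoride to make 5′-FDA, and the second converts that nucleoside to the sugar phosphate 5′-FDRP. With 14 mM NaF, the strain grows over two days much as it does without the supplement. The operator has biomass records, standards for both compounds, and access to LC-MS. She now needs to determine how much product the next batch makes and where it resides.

Chemical intuition places a phosphorylated sugar in the cytoplasm, and a healthy growth curve seems to confirm that the cells can hold it. Under these conditions, however, most 5′-FDRP should be sought in the medium, and the cells may contain almost none. Fluoride exposure can injure membranes in part of a population without noticeably changing optical density. An assay restricted to biomass can thus condemn a functioning pathway.

Begin by making the supernatant the principal sample. Its large volume dilutes the product, so calibration must cover the submicromolar range. Withdraw culture before dosing and near hours 2, 24, and 48, retaining supernatant, wash, and cells each time. Measure 5′-FDA in its own right, since precursor and product need not share a location.

Next, account for handling losses. Spike replicate pellets ahead of extraction, and find the proportion that survives hot ethanol and drying. Without this correction, poor recovery can pass for release. Spike the liquid fractions as well.

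For each fraction, on the basis of an identical culture volume, calculate:

amount = concentration × volume / recovery

With M, W, and P denoting the amounts in medium, wash, and pellet:

extracellular share = M / (M + W + P)

Where P falls below the quantification limit, use that limit and present the share as a minimum. Compare strains or batches using M + W + P divided by cell dry weight.

Then examine the membranes. Grow the producer and a nonproducing control in side flasks with 14 mM NaF, 14 mM NaCl, or no extra salt. Apply propidium iodide at around 24 hours and normalize the signal to density. Elevated staining specific to NaF argues against general salt stress or pathway burden.

Finally, determine how a cytoplasmic marker partitions. Comparable shares for marker and product favor lysis, whereas a large excess for the product fits export, leakage of small molecules, or its destruction within cells.

The exit route remains unknown, and the evidence covers just one host and product. Other sugar phosphates, brief incubations, and fluoride-free cultures require their own measurements.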